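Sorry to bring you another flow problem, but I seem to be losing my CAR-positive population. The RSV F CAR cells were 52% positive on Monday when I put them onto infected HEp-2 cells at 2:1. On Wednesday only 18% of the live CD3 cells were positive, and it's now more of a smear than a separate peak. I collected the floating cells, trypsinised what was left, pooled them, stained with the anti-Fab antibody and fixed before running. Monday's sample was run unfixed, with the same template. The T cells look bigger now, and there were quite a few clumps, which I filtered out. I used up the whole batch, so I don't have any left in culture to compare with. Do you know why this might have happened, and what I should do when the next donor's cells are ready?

Most likely the CAR was internalised after meeting antigen. Bigger cells, clumps and a peak that becomes a smear all fit activated CAR cells with less receptor on their surface. Bound F protein may also block anti-Fab staining.

Handling could have added to this. Trypsin can cleave the CAR, the clumps you filtered out were probably rich in engaged CAR cells, and Monday's gates may miss large blasts, especially with fixation shifting scatter and background.

With the next donor, run T cells alone, with uninfected HEp-2 and with infected HEp-2, sampling at 0, 24 and 48 hours. Harvest with 2 to 5 mM EDTA in PBS and pipette clumps apart before filtering. Fix every sample identically, widen the scatter gate, and include counting beads and untransduced cells.

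To separate the causes quickly, split unstimulated CAR cells into untreated, trypsinised and fixed aliquots. Any drop there is technical. Then rest some cocultured cells without targets for two to three days, where a returning peak supports internalisation. If staining stays ambiguous, use a transduction marker if your construct has one, stain after permeabilisation, or measure vector copies by qPCR. Falling marker-positive counts would indicate real cell loss.

Set your ratios from the percentage before coculture, and freeze a few vials first so that you have a reference.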